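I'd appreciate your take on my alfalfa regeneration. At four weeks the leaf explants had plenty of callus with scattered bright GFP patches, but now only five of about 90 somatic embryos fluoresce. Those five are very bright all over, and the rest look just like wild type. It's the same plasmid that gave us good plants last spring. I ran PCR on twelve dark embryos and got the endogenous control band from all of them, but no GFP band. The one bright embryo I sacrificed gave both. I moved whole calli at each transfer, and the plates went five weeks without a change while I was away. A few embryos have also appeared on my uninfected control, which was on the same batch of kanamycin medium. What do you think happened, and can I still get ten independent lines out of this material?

Most likely your selection failed and the dark embryos are escapes. Embryos on the uninfected control show that untransformed cells could regenerate, and your PCR points to an absent transgene rather than silencing. The bright embryos show that the plasmid works.

Moving whole calli let untransformed tissue grow away from the medium, sheltered by resistant neighbours, and five weeks without a change probably weakened selection further. The kanamycin could also have been old, underdosed or added to agar that was too hot. To check, put fresh wild type explants on leftover plates, newly made selection plates and plates without kanamycin. Growth on the old batch but not the new implicates the medium, although storage may have contributed.

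Ten lines is possible, but the embryos alone won't get you there. You have four left if the sacrificed one was among the five, and any from the same explant may be clones. Move these individually to your usual development and germination medium now, recording their origin.

Your best source of more lines is the callus. Under the fluorescence scope, cut out any remaining bright patches as pieces about 2 to 3 mm across, trimming off dark tissue. Put them on medium made with fresh kanamycin at last spring's concentration, keeping your usual antibiotic against Agrobacterium. Transfer every two weeks, carrying forward only bright tissue, and bulk up tiny patches before inducing embryos. Count each original explant as one line unless a Southern blot or junction analysis shows otherwise.

Aim for 15 to 20 separate bright sources, since some won't make plants. If you count fewer, start another transformation this week alongside the rescue, with an uninfected control on the new medium.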